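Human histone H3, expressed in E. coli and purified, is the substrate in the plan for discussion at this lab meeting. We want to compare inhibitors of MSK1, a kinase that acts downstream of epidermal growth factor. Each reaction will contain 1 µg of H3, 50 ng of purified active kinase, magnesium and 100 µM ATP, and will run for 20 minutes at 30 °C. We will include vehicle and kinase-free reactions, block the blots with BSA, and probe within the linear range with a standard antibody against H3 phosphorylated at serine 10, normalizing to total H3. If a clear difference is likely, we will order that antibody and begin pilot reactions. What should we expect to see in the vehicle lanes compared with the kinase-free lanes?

Histone H3 made in E. coli arrives without serine 10 phosphorylation, so the kinase-free reactions should offer the antibody essentially nothing to bind. It also lacks the neighbouring lysine 9 methylation and acetylation that can interfere with some antibodies on cellular histones. A standard antibody against phosphorylated serine 10 needs no second modification, so the recombinant product should be a good target.

In cells, MSK1 must be switched on by ERK or p38, and it meets H3 within chromatin. Neither circumstance is required in this tube. The enzyme is supplied active, which removes the need for growth factor or upstream kinases, and it recognizes the basic residues beside serine 10 on the flexible tail of free H3. It also phosphorylates serine 28, which lies in a similar local motif, but that does not prevent modification of serine 10. Any slight antibody cross-reaction would still report MSK1 activity.

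The remaining question is whether enough product forms. One microgram of a 15 kDa histone is about 65 pmol, and 50 ng of kinase is roughly 0.5 pmol. Even one turnover per minute would give about 10 pmol in twenty minutes, or 150 ng of phosphorylated H3, well above ordinary blot detection limits. ATP at 100 µM supplies 100 pmol per microlitre, so any usual reaction volume holds a large excess. A faster enzyme could use up much of the histone, which would only strengthen this contrast, and timing for the inhibitor comparison is a routine matter for the pilot. Blocking with BSA avoids background from milk phosphoproteins.

Expect, with high confidence, a clear phosphoserine 10 band at about 15 to 17 kDa in the vehicle lanes and little or no signal at that position in the kinase-free lanes, with similar total H3 in both. That difference should leave ample room to see inhibition, so order the antibody and begin the pilot reactions.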